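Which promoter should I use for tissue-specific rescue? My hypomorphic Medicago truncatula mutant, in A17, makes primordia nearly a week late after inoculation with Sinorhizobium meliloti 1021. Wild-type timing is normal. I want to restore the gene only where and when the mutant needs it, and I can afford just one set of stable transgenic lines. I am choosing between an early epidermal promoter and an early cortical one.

Most people would repeat the time course, confirm the lag and pick an early promoter. However, both of your candidates assume that the main defect is early, and repeating with 1021 cannot establish that. It is a suboptimal partner for A17 and can magnify a hypomorph's initial delay without visibly slowing wild type. You could spend months on lines that miss a later requirement.

Before cloning, give mutant and wild type either 1021 or S. medicae WSM419, in parallel and at matched density. Examine curling and threads with marked bacteria near day 3. Record primordia, white nodules and pink nodules near days 4, 10 and 18, and test for a genotype-by-strain interaction. Section pink WSM419 nodules at about four weeks.

If early defects persist with both strains, an early promoter is reasonable. If WSM419 restores timing but nodules remain white or disorganized, choose one whose activity extends into developing nodules, and call the lag strain-dependent. Support for this effect is thin across alleles, so let your own comparison decide.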